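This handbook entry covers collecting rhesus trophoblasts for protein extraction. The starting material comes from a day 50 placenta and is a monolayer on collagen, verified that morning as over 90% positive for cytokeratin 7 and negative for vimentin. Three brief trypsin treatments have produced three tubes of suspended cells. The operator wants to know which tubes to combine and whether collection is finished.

Minced villi can release their best trophoblasts only in late trypsin rounds, after early fractions rich in cells carrying both cytokeratin 7 and vimentin. Here the source is an already verified monolayer, with no tissue left to digest, so harvest normally.

1. Add serum to 10% in each tube to stop the trypsin.
2. Inspect the dish and finish if it is bare, because further rounds would recover nothing.
3. Combine all three tubes, since they contain the same population.
4. Pellet and wash the cells to remove serum proteins before extraction.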